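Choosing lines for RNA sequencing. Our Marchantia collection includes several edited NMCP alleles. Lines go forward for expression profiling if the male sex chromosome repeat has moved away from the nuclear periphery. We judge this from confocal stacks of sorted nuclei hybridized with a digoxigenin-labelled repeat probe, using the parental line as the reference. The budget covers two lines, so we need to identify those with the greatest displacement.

1. Begin with 0.1% formaldehyde for every line, including the parent. Fixation that suits the parent can abolish even an abundant repeat's signal in mutants, dropping your best candidates from the ranking.
2. Test 0.3% and 1% in parallel at matched time and temperature, because support for 0.1% is only qualitative.
3. Adopt one concentration giving intact nuclei and similarly high detection throughout, since missing signals can bias the distances.
4. Verify that the parental spot remains compact and peripheral, as a check on preservation. Then rank the identically fixed lines.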